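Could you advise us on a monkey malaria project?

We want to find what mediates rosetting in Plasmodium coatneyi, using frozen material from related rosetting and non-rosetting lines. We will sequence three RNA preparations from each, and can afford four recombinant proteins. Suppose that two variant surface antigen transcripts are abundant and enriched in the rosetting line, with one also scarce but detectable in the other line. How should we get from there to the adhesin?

The risky moment is when you turn an expression table into a shortlist. An absolute entry requirement removes whichever real cases happen to lack the expected property. Food microbiologists who require DNA fingerprints from two enzymes lose entire resident Listeria innocua clones, because one enzyme gives no pattern, possibly owing to methylation.

Requiring complete absence from your non-rosetting line could similarly remove the adhesin and leave a bystander looking convincing. In P. falciparum, a variant exclusive to the rosetting line can stain nearly all mature infected cells without mediating rosetting, apparently because the adhesin is displayed with it.

I don't know whether your species does this, so let function decide. Split your four proteins between the two candidates, choosing likely extracellular binding domains. Test them together on uninfected macaque erythrocytes, and compare antibodies against each for rosette disruption, with irrelevant protein and IgG controls. Name an adhesin when binding, disruption and surface staining agree.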